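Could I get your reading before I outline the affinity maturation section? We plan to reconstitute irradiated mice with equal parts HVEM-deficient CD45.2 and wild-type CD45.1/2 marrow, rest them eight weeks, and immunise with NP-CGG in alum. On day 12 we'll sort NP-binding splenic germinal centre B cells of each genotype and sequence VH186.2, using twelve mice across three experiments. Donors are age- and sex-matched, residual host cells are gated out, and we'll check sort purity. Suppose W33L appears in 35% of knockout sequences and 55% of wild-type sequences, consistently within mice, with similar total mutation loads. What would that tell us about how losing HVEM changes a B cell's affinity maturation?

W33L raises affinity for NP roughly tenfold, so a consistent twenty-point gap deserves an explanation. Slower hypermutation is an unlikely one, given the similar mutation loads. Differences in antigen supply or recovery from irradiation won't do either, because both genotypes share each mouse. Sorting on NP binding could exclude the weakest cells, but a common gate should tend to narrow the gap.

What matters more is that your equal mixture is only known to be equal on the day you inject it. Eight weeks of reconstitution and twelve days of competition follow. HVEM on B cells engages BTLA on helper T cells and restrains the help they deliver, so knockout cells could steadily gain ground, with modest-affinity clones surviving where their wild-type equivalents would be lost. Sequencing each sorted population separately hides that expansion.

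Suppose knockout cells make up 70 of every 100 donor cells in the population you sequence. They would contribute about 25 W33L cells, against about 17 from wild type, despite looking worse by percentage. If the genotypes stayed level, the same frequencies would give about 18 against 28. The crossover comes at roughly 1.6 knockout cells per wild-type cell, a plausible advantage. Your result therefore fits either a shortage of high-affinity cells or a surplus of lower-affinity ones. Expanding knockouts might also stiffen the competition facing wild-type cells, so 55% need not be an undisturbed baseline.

Could anything measured within these mice test that last possibility? Genotype ratios would reveal a competitive advantage, but a ratio rises whether knockouts gain or their neighbours lose. The W33L gap has the same ambiguity. If the undisturbed frequency were near 35%, knockout enrichment would be normal, and the whole effect would lie in wild-type cells forced through stricter selection. Only wild-type cells that have never faced knockout competitors can supply that baseline.

I would outline the section as a relative difference under competition, since claiming impaired maturation or relaxed selection risks naming the wrong population. In the same three experiments, include a similar number of chimeras made from wild-type littermate CD45.2 marrow and the same CD45.1/2 preparation. Knockout against littermate cells will estimate the change in the knockouts, while the CD45.1/2 partners compared across groups will estimate the change in their neighbours. Record germinal centre and follicular genotype ratios at the sort as well, so that any competitive expansion is visible alongside the sequences.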